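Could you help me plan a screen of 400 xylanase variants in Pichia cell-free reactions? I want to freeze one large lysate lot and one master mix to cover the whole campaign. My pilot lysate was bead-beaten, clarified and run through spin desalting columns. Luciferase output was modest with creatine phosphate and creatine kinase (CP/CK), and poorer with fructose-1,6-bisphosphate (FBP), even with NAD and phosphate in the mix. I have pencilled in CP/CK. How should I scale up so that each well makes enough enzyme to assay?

Before committing to the big lot, make a small one without the spin columns. They probably remove metabolites that the lysate needs to run glycolysis on FBP, while CP/CK needs no such help. Your NAD and phosphate do not rule this out, since adding them back appears not to repair the loss. In crude Pichia lysate, FBP may deliver about twice the protein that CP/CK does, and you would need neither columns nor kinase. That margin is not firmly established, so check it as follows.

**Make the lysate.** Add 1 mL of buffer per gram of washed cells (30 mM HEPES at pH 7.4, 100 mM potassium acetate, 2 mM DTT, protease inhibitors). Begin with two chilled 15-second rounds using 0.5 mm zirconia beads. Spin five minutes at 1,500 g, then ten at 8,000 g.

**Run the deciding plate.** Desalt a sample and leave the remainder crude. Assay each at 35% with each energy source at 20 mM. Use your luciferase throughout, alongside no-template wells.

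**Trim the mix.** Set up triplicates of all eight with-or-without combinations of 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate in crude lysate. Keep only what raises output. Your usual NAD could now cost you yield.

**Tune the concentrations.** Magnesium, buffer and nucleotides all interact with FBP, so adjust the four jointly, along with potassium. Use a central composite design and fit squared and two-factor terms. Centre it on 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 140 mM potassium acetate, 0.5 mM ATP, 1 mM other nucleoside triphosphates and 0.1 mM amino acids. Refine CP/CK independently.

**Confirm, then scale.** If lack of fit and predicted R² are acceptable, retest in independent lysates. Choose crude lysate with FBP if it does at least as well as your best CP/CK setup, and check that the parent xylanase is measurable before freezing the lot. Should that assay need desalted lysate, stay with CP/CK.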